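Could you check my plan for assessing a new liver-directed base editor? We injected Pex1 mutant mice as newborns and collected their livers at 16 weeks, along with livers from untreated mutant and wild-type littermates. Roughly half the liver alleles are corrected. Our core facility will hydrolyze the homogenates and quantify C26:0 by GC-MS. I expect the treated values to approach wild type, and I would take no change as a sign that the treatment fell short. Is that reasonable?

These measurements arise when hydrolysis releases fatty acids from the liver's lipids, so that free and formerly esterified chains are counted together. Your result will be total hepatic C26:0, which should approach wild type three to four months after effective liver correction. Your expectation is reasonable.

An unchanged value can mislead when the assay measures intact C26:0-lysophosphatidylcholine. That minor pool has its own supply and turnover, and it can stay at untreated levels in a recovering liver. Your facility is measuring the total, in the organ you treated, so go ahead as planned.

Process all three groups together with an internal standard, and normalize to tissue weight or protein. Confirm that untreated mutants separate from wild type. Then use the group means to calculate fractional rescue as (untreated − treated) / (untreated − wild type), and obtain a confidence interval by resampling mice within groups.

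A value near one supports biochemical rescue of the liver. If it is near zero, suspect inadequate functional correction, and review the editing data and histology.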